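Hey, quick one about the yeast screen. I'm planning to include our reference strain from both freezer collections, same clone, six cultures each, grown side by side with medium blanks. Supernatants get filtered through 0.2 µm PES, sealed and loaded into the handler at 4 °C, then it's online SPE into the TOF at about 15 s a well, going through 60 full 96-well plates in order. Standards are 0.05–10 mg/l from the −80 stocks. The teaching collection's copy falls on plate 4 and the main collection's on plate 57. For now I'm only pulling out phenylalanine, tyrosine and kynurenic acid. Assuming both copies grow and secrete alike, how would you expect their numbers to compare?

I'll start with the timing. At 15 s a well, each plate takes 24 minutes and the whole run takes about 24 hours. Plates 4 and 57 are therefore read about 21 hours, or 5,100 injections, apart.

Could the later samples lose analyte while they wait? Filtration removes the yeast that would consume amino acids, sealing limits evaporation, and the plates sit at 4 °C. Phenylalanine, tyrosine and kynurenic acid are all stable on that timescale in cold solution. Even a 10% loss would need a half-life of about six days, and I'd expect these three to last much longer than that. I don't see degradation separating the copies.

Then I wonder about the instrument, because 5,100 injections can age a cartridge or dirty the source, and collection is tied to run position here. The SPE wash diverts much of the salt, and filtered supernatant is a fairly manageable matrix. As a rough estimate, response might move by 10–20% over a normally behaving run. That could produce a small offset shared by all six cultures, but something like a twofold gap would need a substantial loss of performance. Reading your standards near both plates would reveal that and let you correct ordinary drift too.

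So I'd expect the two copies to give about the same numbers for all three compounds, within culture variation and ordinary assay error, with no appreciable storage loss on plate 57. Kynurenic acid may be the noisiest if it sits near the 0.05 mg/l end of the curve. I'd go ahead, and check any small offset against the standards before attributing it to the freezer collections.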